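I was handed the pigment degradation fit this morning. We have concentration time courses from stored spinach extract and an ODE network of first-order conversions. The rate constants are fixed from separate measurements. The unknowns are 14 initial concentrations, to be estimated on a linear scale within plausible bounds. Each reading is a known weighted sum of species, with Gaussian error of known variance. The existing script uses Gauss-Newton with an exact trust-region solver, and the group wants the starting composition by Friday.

Is there any reason to change the solver? I would usually do so for a poorly identifiable kinetic model. With approximate Hessians, exact steps tend to deliver fewer successful starts per gradient evaluation than steps confined to the gradient–Newton plane, probably because they are more exposed to errors in the curvature. Reports on that are mixed, so anyone in that position should compare the two from shared starts.

Here, though, the rate constants are fixed. The solution is x(t) = exp(Kt)x₀ with K known, so every prediction is linear in my unknowns. With known Gaussian variances, the negative log-likelihood is exactly quadratic. The residuals have no second derivatives for Gauss-Newton to neglect, and JᵀJ, built from the Jacobian of the weighted residuals, is the true Hessian. There is no curvature error to follow. The bounded problem is also convex, so any local minimum is global.

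I will run the script as it stands, exact solver included. Then I will confirm convergence, look over the residuals and report the concentrations with their uncertainties.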